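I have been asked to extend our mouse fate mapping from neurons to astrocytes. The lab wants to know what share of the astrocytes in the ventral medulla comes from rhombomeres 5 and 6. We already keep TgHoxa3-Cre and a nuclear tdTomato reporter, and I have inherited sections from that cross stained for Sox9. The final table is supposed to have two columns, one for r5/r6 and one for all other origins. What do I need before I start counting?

The usual approach would put every unlabeled astrocyte under other origins, but TgHoxa3-Cre recombines r5 and rostral r6 while missing caudal r6. Anything born in that strip would land in the wrong column. Excellent labeling in an r5 control would give me no warning, because the gap lies elsewhere.

Above all, then, I need MafB-Cre, which covers r5 and the whole of r6.

1. I will cross MafB-Cre, TgHoxa3-Cre and Egr2-Cre separately to our nuclear reporter.

2. I will compare their domains in matched embryos, starting around E11.5. Egr2-Cre marks r3 and r5, so the caudal edge of its r5 stripe gives me the r5/r6 border. From there I can measure how far the other two extend. Label beside the otic vesicle would not prove full coverage.

3. For each animal and driver, I will divide the number of astrocytes positive for both tdTomato and Sox9 by all Sox9-positive astrocytes in the region.

4. I will read the fractions together. Labeling with all three lines indicates r5, labeling with both broader lines but not Egr2-Cre indicates rostral r6, and labeling with MafB-Cre alone suggests caudal r6. Partial labeling could mean mixed origins or mosaic recombination.

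5. I will check for late Cre expression in the cells I score. MafB is also expressed in microglia and some differentiated neurons, so I must take care not to count a red neighbor as an astrocyte. If we have a floxed gene these astrocytes require, deleting it with each driver could corroborate the assignment.

The evidence for these boundaries is limited and concerns neuronal lineages, and the edge may shift with reporter or background. My own embryo map therefore has to come first. Only after it confirms coverage will I treat a lack of MafB-Cre labeling as support for another origin.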